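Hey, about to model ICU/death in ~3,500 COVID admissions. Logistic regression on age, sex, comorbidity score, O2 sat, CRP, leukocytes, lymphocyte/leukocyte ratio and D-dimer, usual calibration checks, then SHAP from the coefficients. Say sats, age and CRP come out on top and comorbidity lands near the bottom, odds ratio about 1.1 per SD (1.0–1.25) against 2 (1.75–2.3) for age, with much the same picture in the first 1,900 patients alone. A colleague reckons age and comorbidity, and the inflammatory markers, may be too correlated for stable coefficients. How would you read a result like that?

Let's start with what logistic regression was built for: independent individuals, plenty of outcomes per coefficient, and predictors that each have some variation of their own. With 3,500 admissions and eight predictors, we should have hundreds of events. Age and comorbidity do travel together, but people of the same age differ widely in health. Even a correlation of 0.6 would, alone, inflate standard errors by only 25%.

Now we can check your colleague's worry against the intervals, because they already include that inflation. On the log-odds scale, age is about 0.69 with a standard error of 0.07, and comorbidity about 0.10 with a standard error of 0.06. The gap is 0.6, and its standard error can be at most about 0.13, however correlated the estimates are. Serious collinearity would give us wide intervals and a shifting order. The first 1,900 patients agree too, although they are part of the full sample and so aren't independent confirmation.

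What about the inflammatory markers sharing credit? CRP, leukocytes and the lymphocyte ratio overlap, but they reflect different processes and are rarely near-duplicates. We might see neighbouring ranks swap, but CRP staying near the top in both fits argues against much more. SHAP computed from coefficients treats the features as independent, giving each its coefficient times its distance from the mean, so we read it as a summary of this model's adjusted contributions.

We can take the result as it stands: saturation, age and CRP carry the most predictive weight, and collinearity isn't undermining that. Age doubles the odds per SD, while the comorbidity score adds about 10%, plausibly anywhere from nothing to 25%, once the rest are known. Comorbidity may still matter clinically, partly through worse saturation and inflammation, but it adds little further prediction at admission. Go ahead as planned.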